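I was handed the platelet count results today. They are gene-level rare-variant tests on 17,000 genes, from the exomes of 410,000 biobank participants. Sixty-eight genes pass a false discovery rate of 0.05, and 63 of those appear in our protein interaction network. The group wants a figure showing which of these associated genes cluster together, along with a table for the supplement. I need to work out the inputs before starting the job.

HotNet2 suits this question, and its output will be largely a subset of whichever genes I heat. Is there any reason to go beyond the significant ones?

There would be in a cohort of a few hundred people. Rare-variant tests then leave many causal genes short of significance, and a conventional cutoff gives a list too small to be useful, or even to run. That is when I would loosen the false discovery rate to 0.5 and fall back on the top 20 if necessary.

Here, though, 410,000 participants have already supplied 63 significant network genes. That is plenty for the program, and those are the very genes the group wants organized. Adding doubtful candidates would only make the figure harder to interpret. I will keep the ordinary 0.05 cutoff.

1. I will confirm that the Benjamini–Hochberg adjustment covered all 17,000 tests. With p-values in ascending order, q(i) should equal the minimum of 17,000 × p(j)/j over j ≥ i.
2. I will check that the five missing genes are really absent from the network and are not just listed under other symbols.
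3. The 63 mapped genes will get heat of −log p, and every other node will get zero. If any p-values were rounded to zero, I will retrieve their logarithms from the association software.
4. I will run HotNet2 with its permutation test for subnetwork significance.
5. The table will show results at all four values of the edge threshold δ, because I have no principled basis for favoring one. The figure will mark which groupings hold throughout.
6. Associated genes that join no cluster will be listed separately, together with the unmapped ones.

The legend should say that each gene's association rests on its own test. A gene without neighbors is still a finding, and the map may simply lack its interactions.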